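Pulsed-field typing serves to trace bacteria through food factories by their DNA fragment patterns. Two cutting enzymes are customary, but certain Listeria innocua lineages yield patterns with only one, perhaps because methylation blocks the other. A database accepting only complete pairs loses those lineages and understates their persistence.

Searches for short regulatory reading frames upstream of plant genes have a similar weakness. Candidates found fused to the main coding sequence look like annotation errors, but real regulators also occur in fused splice variants. In both fields, a rule intended to remove mistakes removes a class of genuine cases.

**Worked case**

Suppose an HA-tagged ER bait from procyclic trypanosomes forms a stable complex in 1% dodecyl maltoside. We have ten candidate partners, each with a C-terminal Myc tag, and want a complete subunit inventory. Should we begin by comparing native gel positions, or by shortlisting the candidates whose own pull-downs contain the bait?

Shortlisting makes one property a condition of all further study. Exceptions then disappear unexamined, while the survivors seem to confirm the rule. The reverse pull-down stands where the second enzyme or the ban on fusions stood, and the inventory risks coming out too small. The resemblance is logical only: here the suspected causes are buried tags and dissociation during capture.

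Begin with native gels, because true subunits may co-precipitate in one direction alone. Include untagged cells for each antibody, as anti-HA can generate a band resembling a large complex. Laboratories disagree about how widely one-way recovery occurs, so test both directions, loading about 1% of input, 3–10% of eluate for the captured protein, and the remainder for its partner. Accept reproducible co-migration with specific recovery in either direction.

Where a native band is lacking, detergent may have removed that subunit without disrupting the others. Blot bait and candidate across decreasing concentrations before excluding it, calling it associated or tagging its other end.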